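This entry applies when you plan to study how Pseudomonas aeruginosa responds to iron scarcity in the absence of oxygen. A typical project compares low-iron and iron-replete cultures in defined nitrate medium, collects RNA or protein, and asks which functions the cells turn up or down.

1. Pilot the treatment, because labs disagree on the outcome. In one strain, and possibly others, anaerobic iron omission nearly halts growth with little PrrF or pvdS induction. The metal-binding protein calprotectin permits growth and strongly induces both.
2. Purge stoppered, acid-washed glass vials with 5% CO2 in N2 for 2 h, since cultures in plastic grow as though aerobic.
3. Split one preculture into triplicates at OD600 0.05: replete (5 µM Fe), iron-omitted, and replete plus 10 µM human calprotectin heterodimer. Keep 10 mM nitrate, 1 mM Ca and other metals constant so that the arms are comparable.
4. Measure PrrF, feoB and phuR after 8 h at 37°C. Growth, cellular iron and pyoverdine are unreliable guides to this response.
5. Verify raised nirS in untreated replete cells against an aerobic sample, as calprotectin depresses nir transcripts.
6. Test calprotectin effects for reversal by 5 µM heme, because it also binds other metals. Exempt heme-regulated genes such as phuR.
7. Keep omission if it strongly induces PrrF, since it is cheaper and more specific. If only calprotectin does, adopt calprotectin.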